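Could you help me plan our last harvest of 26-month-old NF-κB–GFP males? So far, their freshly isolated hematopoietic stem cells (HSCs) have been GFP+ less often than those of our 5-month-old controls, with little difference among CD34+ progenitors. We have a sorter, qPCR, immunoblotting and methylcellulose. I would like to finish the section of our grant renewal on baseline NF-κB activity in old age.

Your percentage reflects a balance between HSCs becoming visibly green and green cells fading or differentiating. As an illustration, when positives are rare:

Positive fraction ≈ detectable activation rate / (GFP loss rate + excess exit rate of activated cells).

Faint chronic signaling adds nothing to the numerator, while faster differentiation enlarges the denominator. Your old HSCs could therefore be signaling more.

Give fresh material to endogenous assays first. Blot pooled Lin− Sca-1+ c-Kit+ (LSK) cells for phospho-p65 (Ser536), and measure Il6 transcripts and surface IL-6R and TLR4 in HSCs. Build the renewal's claim on these.

Next, check that the reporter works at both ages by giving LSK cells eight hours of 200 ng/ml LPS plus 1 µg/ml Pam3CSK4, alongside untreated aliquots.

Finally, plate 500 HSCs from each age and GFP fraction, replating 5,000 cells twelve days later. Compute one minus the GFP+/GFP− ratio of secondary colonies.

If endogenous activity rises, induction holds and that deficit widens with age, propose loss of activated HSCs. This mechanism remains undemonstrated, so budget for fate tracing.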